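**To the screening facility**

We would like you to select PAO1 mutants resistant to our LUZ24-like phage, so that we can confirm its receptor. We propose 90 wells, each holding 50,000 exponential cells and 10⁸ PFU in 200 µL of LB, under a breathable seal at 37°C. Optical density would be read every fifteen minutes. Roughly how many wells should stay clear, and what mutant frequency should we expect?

**Reply**

Your estimate will treat each cloudy well as proof that a mutant was present. That holds only if the growth conditions leave normal cells vulnerable. Cells that display little receptor can survive without any mutation, and then the count says more about poor killing than about genetics.

Your broth puts you at risk of this. LUZ24-like phages can multiply on PAO1 in LB while barely slowing it, probably because exponential cells there have little Psl, the polysaccharide that the phage binds. You could get no clear wells, and wrongly infer that resistance is extremely common. Other laboratories' experience is mixed, so we would test your pair first.

The choice of medium can make or break this selection. We suggest a 24-hour pilot at 10⁵ CFU/mL, with and without phage at MOI 1, in LB and in MOPS with 20 mM acetate, calcium and iron. We would choose whichever visibly clears and gives a low infected-to-control curve area.

With effective killing, expect a frequency of about 2–4 × 10⁻⁵, or roughly 10–35 clear wells at your inoculum. We would adjust cell numbers to leave 20–80 clear, reading at 36–48 hours if acetate wins. Please then use the same medium as our precultures and selection when you purify and retest the survivors.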